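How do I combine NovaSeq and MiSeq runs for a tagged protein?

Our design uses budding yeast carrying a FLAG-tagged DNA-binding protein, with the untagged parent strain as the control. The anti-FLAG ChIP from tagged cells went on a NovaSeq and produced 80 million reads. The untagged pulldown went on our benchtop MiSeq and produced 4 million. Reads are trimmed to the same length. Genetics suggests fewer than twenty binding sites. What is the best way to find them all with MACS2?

What matters most is the twentyfold depth gap. Your untagged strain plays the role of a knockout, and letting MACS2 scale down to such a shallow control can cost around half the peaks you would get by actually drawing fewer reads. Duplicate removal may cap narrow peaks while background keeps accumulating, although that explanation is unproven.

Take five random 5% samples before deduplication (`samtools view -b -s 1.05`, then 2.05 and so on). Call each against the untagged sample at the default q-value. Support for this approach is narrow, so run all 80 million reads once too. If that list is shorter, don't base your confident set on it.

To see whether sites remain hidden, get fragment length L from strand cross-correlation and rerun the samples with `-p 0.001 --scale-to large --nomodel --extsize L`. Put every pair through irreproducible discovery rate analysis, retaining peaks that consistently pass 0.01. These should agree with the default sample calls. If they don't, try neighboring depths.

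Finally, verify the sites by ChIP-qPCR in fresh cultures of both strains.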